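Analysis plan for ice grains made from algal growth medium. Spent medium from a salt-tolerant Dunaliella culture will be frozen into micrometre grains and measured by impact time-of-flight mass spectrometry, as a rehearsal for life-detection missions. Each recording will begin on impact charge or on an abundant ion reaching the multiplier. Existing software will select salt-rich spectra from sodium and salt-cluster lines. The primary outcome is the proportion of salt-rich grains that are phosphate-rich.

Trigger mode will be assigned from metadata before any proportion is calculated. Ion-started recordings usually omit Na⁺, so the software may reject phosphate grains while retaining chloride and carbonate grains by their clusters. Pooling the modes would then understate the outcome.

We will tabulate subtype by mode and calculate the binomial probability of at least the observed number of impact-started phosphate spectra, given the impact-started share of the class.

If that probability is below 0.01, the primary analysis will use impact-started spectra exclusively. For k phosphate-rich spectra among N such salt-rich spectra, we will report k/N with an exact 95% interval. Between-subtype ratios will be recounted likewise. Each conclusion will also be tested against the pooled proportion, treated as a conservative low value.

Because the loss mechanism remains unconfirmed, we will reclassify complete spectra with Na⁺ and all lighter masses removed. We will also inspect rejected ion-started spectra at 125, 165 and 187 u. The estimate assumes equal impact triggering across subtypes and will run high if phosphate grains are favoured.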